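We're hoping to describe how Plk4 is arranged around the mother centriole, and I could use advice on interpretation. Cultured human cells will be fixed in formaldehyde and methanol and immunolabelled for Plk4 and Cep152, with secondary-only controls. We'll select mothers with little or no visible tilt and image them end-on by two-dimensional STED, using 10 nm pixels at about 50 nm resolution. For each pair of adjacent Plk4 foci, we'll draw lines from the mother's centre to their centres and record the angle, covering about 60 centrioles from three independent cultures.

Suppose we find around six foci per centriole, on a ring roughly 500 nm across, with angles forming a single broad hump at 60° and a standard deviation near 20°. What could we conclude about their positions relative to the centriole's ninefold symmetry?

Ninefold symmetry provides positions 40° apart, which on a 500 nm ring means roughly 175 nm between neighbours, easily resolved at 50 nm. If six foci occupied six of those nine positions, adjacent angles would cluster at 40° and 80°, with a few at 120°. The mean would still be 60°, as it must be for any six foci around a circle, so the information lies in the shape of the distribution.

Could measurement error blur those peaks into one hump? At this radius, 1° corresponds to about 4.4 nm. As rough estimates, misplacing each focus by 10 to 20 nm adds 3 to 6° to an angle, misplacing the mother's centre by 20 nm adds about 3°, and even a 20° tilt adds only about 2°. Allowing for modest fixation distortion, the combined error should be around 5 to 8°. Merging peaks 40° apart would take nearly 20° of error, equivalent to some 85 nm along the ring, which is implausible in round, end-on centrioles. A ninefold arrangement would therefore leave a dip at 60°, just where your roughly 360 angles peak.

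You could conclude that the Plk4 foci are not confined to nine equally spaced positions. They form about six loosely spaced sites per centriole, with real variation in their separation, so they follow neither the ninefold pattern nor a rigid hexagon.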